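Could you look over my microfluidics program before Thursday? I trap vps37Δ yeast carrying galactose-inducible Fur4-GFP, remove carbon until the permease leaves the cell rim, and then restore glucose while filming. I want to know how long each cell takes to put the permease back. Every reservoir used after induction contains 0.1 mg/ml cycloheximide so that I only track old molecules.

The return of Fur4 to the rim becomes undetectable in cycloheximide, even in vps37Δ cells, which otherwise recycle it well. Your movies would therefore miss the event you want to time. Let promoter repression limit new synthesis instead. Flow drug-free galactose medium for 90 minutes, glucose for 20, and carbon-free medium for about 60, until the rims are dark. Then restore glucose and film for an hour. Give a second chamber glucose plus cycloheximide at that last switch, where the signal should stay internal. Take your return times from the drug-free chamber.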